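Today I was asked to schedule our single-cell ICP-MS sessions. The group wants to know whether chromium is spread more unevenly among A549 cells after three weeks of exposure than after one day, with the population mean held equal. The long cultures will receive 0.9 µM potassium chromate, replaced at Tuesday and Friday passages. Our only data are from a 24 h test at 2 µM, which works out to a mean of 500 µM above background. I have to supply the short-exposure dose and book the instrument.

The number I lack is the mean in the long cultures, and I cannot get it by projecting forward. Scaling our test gives about 225 µM after a day at 0.9 µM. Constant uptake with daily doubling would take that to 450 µM. But passaged A549 cells can end up near a third of their first-day level, here around 75 µM, even when they are redosed and growing slowly. Measuring cells individually does not change that biology.

First, I will book pilot sessions for days 7 and 14 to see whether the mean has flattened. Both harvests need the same density, medium volume and delay after feeding.

Second, I will prepare for weak signals, corresponding to roughly 55–90 µM. If cells with little chromium escape detection, the mean will look too high, so I want a bulk digest alongside. Its chromium amount divided by cell count and by mean cell volume gives the concentration, from which I will subtract the untreated value.

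Third, I will multiply 2 µM by the measured chronic mean and divide by 500 µM. If the mean is 75 µM, the short exposure needs about 0.3 µM. The upward projection would have had me using 1.8 µM.

Fourth, since that estimate is far below our test dose, I will run 0.1, 0.2, 0.3, 0.5 and 0.9 µM and interpolate. These plates must be as dense at harvest as the long cultures, which may itself close part of the gap.

Finally, I will confirm the match in sister flasks at week three. Samples taken on a Wednesday and just before Friday's passage will show whether the burden swings, and saved medium will show any depletion.

The expected drop is unexplained and not widely confirmed. I will use it to plan the sessions, and commit to a dose only after the pilot.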